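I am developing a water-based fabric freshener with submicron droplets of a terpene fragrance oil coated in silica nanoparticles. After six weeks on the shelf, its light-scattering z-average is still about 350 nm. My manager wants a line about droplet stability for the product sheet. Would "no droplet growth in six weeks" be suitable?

Hold that wording. Slightly soluble oils can ripen, widening the size distribution while the z-average stays put. This masking is known mainly from copolymer-stabilised emulsions, so test yours. First see whether your recorded polydispersity clearly climbed, which would indicate broadening. Then follow a batch weekly from preparation by analytical centrifugation, which resolves sizes by creaming speed. Overlay the volume-weighted distributions, looking above all for greater width or a second population beyond replicate variation. Meanwhile, write: "The z-average was unchanged, but it can miss ripening, so droplet growth remains undetermined."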